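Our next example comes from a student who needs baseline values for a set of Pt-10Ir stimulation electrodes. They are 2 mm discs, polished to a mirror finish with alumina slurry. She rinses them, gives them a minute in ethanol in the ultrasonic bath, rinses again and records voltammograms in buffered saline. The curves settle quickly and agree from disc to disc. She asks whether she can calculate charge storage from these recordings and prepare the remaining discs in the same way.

Yes, she can. Recall when that bath causes trouble. On Pt-10Ir textured by a femtosecond laser near 10 J/cm², a minute can knock off structures as large as 5–10 µm, reducing charge storage while the surface still looks intact. There we would prefer a CO₂-snow jet. But her discs are mirror polished, so they have no such structures to lose. Sonication simply helps remove the polishing residue. She should keep her routine, integrate the absolute current over time for one settled cycle, and divide by the geometric area.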